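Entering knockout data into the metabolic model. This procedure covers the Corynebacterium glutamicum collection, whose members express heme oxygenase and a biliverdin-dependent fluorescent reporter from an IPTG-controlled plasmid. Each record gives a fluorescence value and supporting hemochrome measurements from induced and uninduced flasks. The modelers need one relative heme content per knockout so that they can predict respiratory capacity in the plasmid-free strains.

1. Hold back any record that lacks sensor-free measurements. Omitting IPTG does not qualify, since leaky expression can consume heme and unbalance one genotype more than another. Hemochrome agreement cannot expose this, and the model could receive a decrease where the deletion causes an increase.
2. Culture wild type and knockout together in three states: plasmid-free, uninduced and induced. Use separate flasks with identical medium, heme supply and harvest time so that they are comparable.
3. Assay all flasks chemically, normalize to biomass, and divide knockout by wild type to obtain R for each state.
4. Record log(R with sensor) − log(R plasmid-free) and its confidence interval across biological replicates. An interval excluding zero flags a construct-dependent effect.
5. Check plasmid-free samples by pyridine hemochrome and by porphyrin fluorescence minus an unheated blank, because the assays can disagree. Withhold the value if they still do.
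6. Submit only the plasmid-free R, since those are the cells being modeled. Do not rescale older records, because no correction factor is established.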